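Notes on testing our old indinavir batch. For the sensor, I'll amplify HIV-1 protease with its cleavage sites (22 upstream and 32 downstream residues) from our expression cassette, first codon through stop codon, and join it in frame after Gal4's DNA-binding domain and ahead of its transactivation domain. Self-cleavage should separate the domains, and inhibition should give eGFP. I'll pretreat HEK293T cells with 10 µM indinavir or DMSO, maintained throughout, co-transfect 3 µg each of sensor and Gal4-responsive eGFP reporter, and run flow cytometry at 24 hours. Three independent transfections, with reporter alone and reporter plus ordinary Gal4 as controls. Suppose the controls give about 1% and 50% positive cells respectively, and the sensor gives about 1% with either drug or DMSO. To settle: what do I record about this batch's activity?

Let's draw what the ribosome makes from this construct. We start with Gal4's DNA-binding domain, continue through the upstream cleavage site, the protease and the downstream site, and then reach the stop codon that we copied from the cassette. Translation ends there. The transactivation domain may be in frame in the DNA, but it never becomes part of the protein.

Now we add indinavir. If it works, we preserve a DNA-binding domain attached to protease, with no activation domain. If it doesn't, the protease cuts itself off, and we still have no activation domain. Could readthrough rescue us? It is typically around a percent or less, whereas we would need a substantial amount of full-length protein, competing with a large excess of truncated protein for the same Gal4 sites. So we expect about 1% positive cells either way. The 50% control shows that transfection and the reporter work, but it never tests the sensor.

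We might also wonder whether putting a whole protease between the domains prevents activation. That would have to abolish nearly all activity to explain a dark reporter, and Gal4's domains are highly modular and generally tolerate intervening sequence. It is an unlikely explanation, and we don't need it when one domain is missing altogether.

So we record: "Batch activity undetermined; assay uninformative because the sensor retains a stop codon before the transactivation domain." We shouldn't mark the batch inactive or discard it. We confirm the stop by sequencing, reamplify without it, and check the frame across both junctions. Then we repeat with a catalytically inactive D25N sensor, which should be bright without drug, and with fresh indinavir beside the old batch. Once those controls work, a dose series will tell us whether the batch has lost potency, which 10 µM alone could hide.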